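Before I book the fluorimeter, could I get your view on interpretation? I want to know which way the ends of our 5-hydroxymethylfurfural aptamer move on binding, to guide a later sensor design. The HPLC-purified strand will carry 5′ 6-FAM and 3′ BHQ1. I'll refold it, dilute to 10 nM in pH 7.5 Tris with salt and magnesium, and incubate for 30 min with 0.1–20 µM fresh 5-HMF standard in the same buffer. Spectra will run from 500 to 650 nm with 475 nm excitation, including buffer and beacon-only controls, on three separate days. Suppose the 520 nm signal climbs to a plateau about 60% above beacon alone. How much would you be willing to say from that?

The signal reports how strongly FAM is quenched, so the first question is whether adding 5-HMF could brighten the sample without moving the labels. Its own fluorescence would have to equal 60% of the beacon signal. However, 5-HMF absorbs near 284 nm and essentially not at 475 nm, and fresh standard should contain negligible coloured degradation products. Such background would also rise linearly with concentration, whereas this signal saturates. A 20 µM 5-HMF blank should look like buffer.

The buffer deserves a look because Tris can react reversibly with aldehydes and FAM is sensitive to pH. Adduct formation should be limited in water at pH 7.5, and would mainly shift the apparent affinity. Micromolar amounts of a neutral compound in matched buffer cannot appreciably change pH or free magnesium.

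The labels also interact with DNA, and FAM can brighten on moving away from guanine. That could contribute, but BHQ1 is much the stronger quencher when nearby, making reduced contact or energy transfer the likeliest explanation. A FAM-only strand would separate the contributions if needed.

A reproducible, saturating 60% rise therefore supports the reading that 5-HMF binding shifts the aptamer towards conformations with its 5′ and 3′ ends farther apart on average. That is a reasonable working basis for a signal-on sensor. It does not give a distance, identify which end moves or demonstrate complete opening, and the response should be rechecked once the strand is relabelled or attached to a surface.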